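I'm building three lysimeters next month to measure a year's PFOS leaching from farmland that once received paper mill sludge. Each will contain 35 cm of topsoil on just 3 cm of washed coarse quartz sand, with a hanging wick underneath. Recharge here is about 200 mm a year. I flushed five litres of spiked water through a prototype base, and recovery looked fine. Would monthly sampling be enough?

Those 3 cm of drained sand matter more than your sampling interval. Air-water interfaces can delay PFOS by roughly 65 mm of drainage per centimetre, so your bed could hide most of the year's leaching. Your flush probably removed those interfaces temporarily.

Aim for a delay under 20 mm by resting the soil on fine stainless mesh over a perforated plate. Neither that figure of 65 nor the mesh design is well tested, so compare PFOS with bromide under slow, unsaturated flow. Afterwards, extract any underlayer, pore water included, for your mass balance.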